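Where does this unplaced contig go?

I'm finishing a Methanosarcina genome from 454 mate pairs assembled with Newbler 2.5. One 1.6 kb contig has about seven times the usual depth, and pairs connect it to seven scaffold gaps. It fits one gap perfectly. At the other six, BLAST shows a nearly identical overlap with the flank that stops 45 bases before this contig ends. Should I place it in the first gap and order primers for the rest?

Best answer: It probably belongs in all seven. Sevenfold depth suggests seven copies assembled as one, and those 45 bases are probably the neighbouring DNA of just one copy. Check whether they match the unique flank at your perfect gap. If so, you would expect them to disagree everywhere else, and insisting on a complete overlap would cost you six good joins.

At each gap, BLASTN the nearest 1,000 bases of both flanks against the contigs. Accept hits that point into the gap with over 95% identity in the aligned portion and an E-value under 1e-10. These are working thresholds, and there is no established maximum for the unaligned tip, so look at the alignments yourself.

Give each gap its own copy of the contig. Wherever a tip disagrees, delete it and keep the flank's bases. Then build the consensus with each overlap included once. Leaving the tip on would transplant those 45 bases into six wrong places.

Finally, check the added lengths against your mate-pair estimates and remap the reads. Save the primers for joins that fail.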